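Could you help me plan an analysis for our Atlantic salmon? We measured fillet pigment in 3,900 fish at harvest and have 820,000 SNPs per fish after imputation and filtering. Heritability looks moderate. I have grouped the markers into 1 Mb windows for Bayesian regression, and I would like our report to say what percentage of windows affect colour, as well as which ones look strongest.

Plan on two runs, because your markers dwarf your sample. At full density, a shared effect variance can make almost every window look active, while per-window variances leave the percentage near its initial setting.

First, retain roughly 50,000 evenly spaced markers and estimate the percentage with a shared variance, starting chains at 4% and 40%. Second, lock in the posterior mean and map with every marker.

This has not been validated for real salmon traits, so test recovery of a known percentage simulated on your genotypes. If that fails, thin further or report several assumed values.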